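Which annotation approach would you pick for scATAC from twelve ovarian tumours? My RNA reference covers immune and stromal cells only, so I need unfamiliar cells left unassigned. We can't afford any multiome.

I'd annotate in stages, setting aside malignant cells before transferring any labels. Transfer methods can confidently call tumour cells fibroblasts when the reference offers nothing better, so a score cutoff alone won't protect you.

1. Process the ATAC in Signac or ArchR, remove doublets per sample, and cluster without batch correction. Malignant clusters tend to be patient-specific, while normal ones mix.

2. Identify tumour clusters using accessibility at PAX8, EPCAM and keratins, together with copy number from epiAneufinder. Use immune cells as your normal comparison, remembering that low-grade tumours can have few alterations.

3. Transfer broad labels to the remainder with Seurat CCA anchors on gene activity, using about 2,000 to 3,000 variable genes and LSI components 2 to 30 for weighting. This needs no multiome.

4. Accept labels only when the score exceeds roughly 0.7 and the cluster's markers agree. Leave everything else unassigned, and inspect mesothelial and fibroblast calls particularly carefully.

5. Tune that cutoff by removing one cell type from the reference and seeing how often its ATAC cells get rejected.

GLUE is a good alternative if immune subtypes resolve poorly, though it needs the same rejection rules. Train it without cell-type labels and apply kNN afterwards, since an RNA label loss can lower its accuracy and make it overconfident on unfamiliar cells. If transfer remains unconvincing, annotate clusters manually from pooled tracks. Pilot on two or three tumours before running all twelve.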